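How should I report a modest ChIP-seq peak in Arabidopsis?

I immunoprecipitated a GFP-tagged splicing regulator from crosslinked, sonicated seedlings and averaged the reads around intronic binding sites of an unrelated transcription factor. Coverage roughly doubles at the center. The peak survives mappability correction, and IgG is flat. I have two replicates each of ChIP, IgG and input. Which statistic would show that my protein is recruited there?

The customary test compares ChIP coverage at the center with the surroundings, but that also measures how readily the chromatin yields DNA. Factor binding sites are often accessible, and input alone can rise two- to threefold there. Mappability correction leaves this intact, and IgG may be too sparse to show it. Ask whether you have more ChIP reads per input read.

1. Check that the input matches your seedlings, protocol and approximate depth. Process all libraries identically, deduplicate replicates before pooling, and count each read once at its midpoint.
2. Give every site an unbound partner in the same transcript, equally far from the corresponding splice site.
3. Sum reads per bin for ChIP at test and control sites (Ct, Cc) and for input (It, Ic). Plot all four, widening bins if input is sparse.
4. Plot Ct/It and Cc/Ic, and calculate R = (Ct/It)/(Cc/Ic). Library sizes cancel.
5. Run Fisher's exact test on [[Ct, It], [Cc, Ic]] per bin. For a local peak, likewise compare the center with two flanks of the same combined width.
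6. Shuffle test and control labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 stabilizes. Tighten the cutoff if it clearly exceeds 1%.
7. Confirm that a known target stays enriched after normalization.

If R is around one, report no detectable enrichment beyond input, although a few individual sites could still be bound.

If R is higher, look for a dip in input, which can raise the ratio by itself. Then repeat the ChIP with the same GFP antibody in untagged seedlings, or verify binding independently. Active promoters and highly transcribed genes can exceed input with no target present, so the enrichment must vanish in the untagged plants for that control to support recruitment.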